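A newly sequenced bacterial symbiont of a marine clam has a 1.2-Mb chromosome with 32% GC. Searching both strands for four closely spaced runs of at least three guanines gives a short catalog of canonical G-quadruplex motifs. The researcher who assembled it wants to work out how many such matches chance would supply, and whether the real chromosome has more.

The usual genome-wide shuffle assumes uniform composition, yet low-GC chromosomes often contain kilobase-long G-rich patches.

Let f(g) be the chance motif rate at guanine fraction g. Each region contributes at its own rate, so the expected total is length × mean[f(g)]. Global shuffling substitutes length × f(mean[g]). Because f curves steeply upward, this is smaller, creating apparent enrichment.

The null must therefore retain local g. Shuffle dinucleotides within each 1-kb window, rejoin in order, and recount. Repeat 1,000 times, claiming enrichment only if these totals rarely reach the real count.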